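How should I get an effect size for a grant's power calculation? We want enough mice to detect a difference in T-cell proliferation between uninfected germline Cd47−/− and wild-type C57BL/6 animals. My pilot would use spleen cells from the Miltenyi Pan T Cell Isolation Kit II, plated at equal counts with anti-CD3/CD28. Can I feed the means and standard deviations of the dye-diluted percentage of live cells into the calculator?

That could power your study for the wrong effect. Immature NK cells escape the kit because they lack its targets, and knockouts have more. NK1.1+ cells also proliferate in these cultures, especially knockout ones, distorting your estimate.

Stain both genotypes for CD3, CD4, CD8 and NK1.1 after selection and again at collection. Seed your intended T-cell number divided by the live CD3+ fraction, then score division among NK1.1-negative CD4+ and CD8+ cells. With substantial or unequal carryover, confirm the difference alongside sorted T cells. Calculate your sample size from the gated, per-mouse values.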